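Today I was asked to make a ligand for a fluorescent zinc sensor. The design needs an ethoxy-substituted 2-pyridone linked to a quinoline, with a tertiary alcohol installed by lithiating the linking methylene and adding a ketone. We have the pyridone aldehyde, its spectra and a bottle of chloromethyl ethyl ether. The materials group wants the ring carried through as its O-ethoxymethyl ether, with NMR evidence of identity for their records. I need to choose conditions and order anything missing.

Most people would reach for silver carbonate in benzene or toluene, since that usually alkylates pyridones on oxygen. With chloromethyl ethyl ether and an alkoxy pyridone, it can give nothing but the N-isomer. Simply leaving out silver may not be enough, because less polar solvents also favour nitrogen. My best starting point is an amine base in DMF.

Both isomers would deprotect to the same pyridone, but I cannot use them interchangeably. The N-protected compound may go wine-purple with LDA just as the O-ether does, and then fail to add to the ketone.

1. I will make a 0.3 M solution of a small portion of aldehyde in dry DMF.
2. I will add DIPEA (2 equivalents) followed by the chloromethyl ether (3 equivalents), keeping this volatile carcinogen in the hood.
3. After about 3 hours at room temperature, I will dilute with water and extract with ethyl acetate.
4. I will integrate the crude NMR spectrum, hoping for around four-fifths O-ether. If there is much less, I will adjust solvent polarity before anything else.
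5. I will separate the isomers on silica, starting at 9:1 hexanes/ethyl acetate.
6. I will assign them by the protecting group's methylene carbon, which should be near 91 ppm on oxygen and at 71–78 ppm on nitrogen. HMBC correlations to both carbons adjoining nitrogen will identify the unwanted one. Neither the mass nor a proton singlet near 5.7 ppm counts as proof.

Protecting now makes sense, since the O-ether should survive reduction, bromide formation and Suzuki coupling.

This selectivity rests on very little precedent, and my ring has different substituents. Other ring systems may favour nitrogen even in DMF, and some may add to ketones regardless. I will therefore take a small verified sample through the ketone addition before committing our stock.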